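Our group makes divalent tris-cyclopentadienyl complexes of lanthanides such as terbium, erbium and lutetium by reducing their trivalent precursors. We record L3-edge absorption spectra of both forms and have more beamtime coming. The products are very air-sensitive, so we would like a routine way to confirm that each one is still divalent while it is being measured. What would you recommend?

The natural first move is to look for a large drop in the main peak's energy. Your ions are 4fⁿ5d¹, however, so expect only 0.2–1 eV, or about 2 eV for lutetium. Intact samples can therefore look oxidized.

Build your routine around the rising edge. Run each product, its precursor and a 1:1 mixture identically, with a simultaneous foil, under vacuum in an unfocused beam at 100 K or below. Differentiate each normalized spectrum twice, using a common grid and just enough smoothing to make the precursor's features repeatable.

The precursor's faint shoulder becomes a separate minimum about 2–3 eV below the absorption maximum. It weakens in the mixture and vanishes on reduction. Accept a product as predominantly divalent when it lacks this minimum and both references show it at similar noise.

Watch for ingrowth in later scans, and finish by checking that air exposure moves the peak up to the trivalent position. The fingerprint is qualitative and comes from one ligand family, so validate new ligands and run a mixture series before stating purity.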